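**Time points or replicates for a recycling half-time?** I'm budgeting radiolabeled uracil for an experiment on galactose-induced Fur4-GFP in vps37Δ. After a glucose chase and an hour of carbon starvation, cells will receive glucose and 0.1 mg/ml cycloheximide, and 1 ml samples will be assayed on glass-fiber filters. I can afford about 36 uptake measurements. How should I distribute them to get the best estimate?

**Best answer:** Any sampling scheme assumes that the process will be running, and yours is to be measured under a drug aimed at something else. When an inhibitor also halts the process of interest, the error is the same in every replicate, so more sampling can't correct it.

That is the case with cycloheximide and Fur4. Although vps37Δ normally restores the permease to the surface within an hour, this dose makes the return undetectable, through a mechanism that hasn't been identified. You would spend your isotope fitting a baseline, and might report recycling as extremely slow.

Estimate the half-time without cycloheximide, relying on a 20-minute glucose chase after the 90-minute induction to limit new synthesis. I would use three independent cultures, with 12 measurements each. Take one before starvation and one at its end. Then split the culture into glucose alone and glucose plus drug, sampling both at 3, 10, 30 and 60 minutes. Spend the remaining two on the glucose-only half, at 20 and 45 minutes. Convert everything to a percentage of pre-starvation uptake, keep the treated half as your blocked control, and fit only the untreated curves.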